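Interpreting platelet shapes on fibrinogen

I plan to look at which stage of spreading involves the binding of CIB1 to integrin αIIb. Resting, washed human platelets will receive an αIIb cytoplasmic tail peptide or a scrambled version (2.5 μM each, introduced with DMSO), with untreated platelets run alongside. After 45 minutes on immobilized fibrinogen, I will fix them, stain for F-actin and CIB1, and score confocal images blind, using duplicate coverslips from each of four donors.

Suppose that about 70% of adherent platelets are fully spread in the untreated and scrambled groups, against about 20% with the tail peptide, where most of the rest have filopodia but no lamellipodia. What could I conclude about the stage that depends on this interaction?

F-actin staining reports platelet shape at fixation, so anything that impairs the actin machinery could give a spiky, unspread cell. DMSO injury is one candidate, but it would have to cut full spreading from 70% to 20% in the tail peptide group alone. The scrambled group receives the same treatment and spreads like untreated platelets, which rules out delivery damage as the explanation.

The peptide could also compete for other αIIb tail partners. If CIB1 were irrelevant, such competition could still give these shapes, so the scrambled control establishes sequence specificity without identifying the target. CIB1 is a reasonable candidate because it binds this tail, and displacement of its staining would add support. Rescue with recombinant CIB1 would strengthen the assignment. A single time point also cannot separate arrest from marked delay, although either implicates the same step.

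The result would place the peptide-sensitive step at the transition from filopodia to lamellipodia. It supports a role for CIB1 binding to αIIb in lamellipodium formation and full spreading, while filopodia still form under this degree of inhibition. Any effect on initial attachment would need counts of adherent platelets, since the percentages describe only those that stuck.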